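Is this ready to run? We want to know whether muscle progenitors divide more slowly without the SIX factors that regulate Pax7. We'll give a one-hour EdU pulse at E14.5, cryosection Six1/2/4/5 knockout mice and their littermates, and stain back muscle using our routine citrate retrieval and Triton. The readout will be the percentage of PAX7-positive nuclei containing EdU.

Look at how a cell enters your denominator: it must display a signal that your experiment may weaken. Under such a rule, the cells most affected are the first to go uncounted. Virologists meet this when cells dying of a fluorescent reporter virus lose their glow and are scored as uninfected.

Your mutant progenitors probably have less PAX7 each. You could end up with no denominator at all and decide that there are no progenitors left to divide, or calculate a rate from a few unrepresentative bright ones.

So change the staining first. Citrate with Triton is adequate in littermates but can falsely show none in this knockout. The remaining cells need acetone for 10 minutes at −20°C, followed by 10 minutes of air-drying before the block. It isn't clear whether citrate should stay, so compare each treatment and their combination on neighbouring mutant sections, including no-primary controls. Confirm that EdU detection still works, then use the winning treatment throughout.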